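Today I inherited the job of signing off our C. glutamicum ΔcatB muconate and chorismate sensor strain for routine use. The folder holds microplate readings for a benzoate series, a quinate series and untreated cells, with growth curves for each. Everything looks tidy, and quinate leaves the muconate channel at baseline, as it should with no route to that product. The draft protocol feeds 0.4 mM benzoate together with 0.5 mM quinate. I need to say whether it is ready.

I notice that nobody has measured the actual mixture. Quinate can boost the benzoate response without making any muconate itself, and a fifth of our dose can suffice. I will run neither, each and both in biological replicates. Using mean muconate fluorescence, I will divide (both minus quinate) by (benzoate minus neither). A ratio convincingly above 1 means the feeds interact. In that case I will delete qsuB, since the boost depends on that route from quinate to protocatechuate, then repeat the four feeds and recalibrate both channels before signing.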